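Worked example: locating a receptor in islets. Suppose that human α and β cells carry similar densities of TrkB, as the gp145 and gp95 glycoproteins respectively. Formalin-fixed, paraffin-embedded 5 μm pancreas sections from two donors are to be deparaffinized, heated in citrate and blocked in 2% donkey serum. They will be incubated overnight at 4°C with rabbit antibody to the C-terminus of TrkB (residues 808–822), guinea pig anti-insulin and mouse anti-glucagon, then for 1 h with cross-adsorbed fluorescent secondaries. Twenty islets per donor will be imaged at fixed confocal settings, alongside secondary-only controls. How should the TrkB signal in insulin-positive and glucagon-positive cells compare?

The obvious expectation is that similar receptor densities will give similar staining. Both cell types lie in the same sections, undergo the same antigen retrieval and are imaged at the same settings, so TrkB fluorescence ought to be comparable in insulin-positive and glucagon-positive cells.

That requires both forms of the receptor to carry the sequence the antibody recognizes. The gp145 form is full-length TrkB, with an extracellular domain, a transmembrane segment, a tyrosine kinase domain and a C-terminal tail containing residues 808–822. The gp95 form is a truncated splice variant. It shares the extracellular and transmembrane regions, but ends after a short, distinct cytoplasmic tail, at roughly 477 residues in total. The epitope is therefore absent from gp95, and no amount of citrate heating or longer incubation can reveal it.

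Here that difference coincides exactly with the cell types being compared. The α cells carry the form the antibody binds, and the β cells carry the form it cannot bind. Clean secondary-only controls would give no warning, since they test only background arising without the primary antibodies. Imaging forty islets from two donors would simply reproduce the pattern, making it tempting to conclude that β cells lack the receptor.

To compare total TrkB, use a validated antibody against the shared extracellular domain, which should stain both populations similarly. An antibody against the unique tail of the truncated form could then confirm gp95 in the β cells.

With the antibody as planned, the expectation of equal staining fails. **Glucagon-positive α cells should show TrkB signal, while insulin-positive β cells should remain near background, despite carrying just as much receptor.**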